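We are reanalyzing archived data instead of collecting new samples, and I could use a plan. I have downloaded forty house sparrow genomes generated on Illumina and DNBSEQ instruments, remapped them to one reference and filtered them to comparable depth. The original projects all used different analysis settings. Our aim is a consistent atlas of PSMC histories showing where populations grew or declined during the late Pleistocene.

The standard way to harmonize such data is to impose one interval pattern, often with the first interval split to suppress false recent peaks. Its weakness is that splitting also produces such peaks in some genomes, so you might simply move the problem to different sparrows.

Standardize the selection rule instead. Whatever the sequencer, process every bird with `-p` values of `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"` under otherwise equal settings. Only the unsplit result can expose an artifact common to both splits.

From each bird's overlay, pick the curve with the mildest one-interval jump relative to its higher neighbor. Ignore broad increases when ranking, and use the unsplit curve if none spikes. If all retain the spike, mark that period as unresolved.

Check agreement in deep time and among birds from one locality, then bootstrap your picks. The atlas should record the rule, patterns and alternative curves. Recent geographic contrasts also need confirming under a single pattern.

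Because this rule cannot guarantee accuracy, test younger trends with SMC++ and exclude approximately the newest thousand generations.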